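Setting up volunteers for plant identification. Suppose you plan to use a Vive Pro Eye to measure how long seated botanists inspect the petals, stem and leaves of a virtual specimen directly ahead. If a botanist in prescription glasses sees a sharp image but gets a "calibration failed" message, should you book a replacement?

Take the headset off and fold its bottom rubber flaps down, away from the lenses. Glasses tend to push them over the eye tracker's illuminators, which only sometimes obstructs the image. Replacing the botanist now could cost you someone trackable.

Check for fog too, and let the headset warm until both glasses and lenses stay clear when worn. Refit, make sure the flaps stay down, and recalibrate with the glasses on. This generally succeeds, although the evidence is informal and reseating alone might explain the recovery.

Do not stop at a pass. Calibrated glasses wearers have errors of 5° or more about ten times as often as other people. In every session, present head-fixed targets across the specimen's positions and depths. Drop each target's first 0.5 s, then calculate the mean and standard deviation of the angle between gaze and eye-to-target directions over the following 1 s.

Proceed if these errors let you tell petals from leaves. Otherwise, recheck, refit and remeasure. Exclude only after also trying the botanist's own contacts or, if calibration passes, larger and more separated plant parts.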